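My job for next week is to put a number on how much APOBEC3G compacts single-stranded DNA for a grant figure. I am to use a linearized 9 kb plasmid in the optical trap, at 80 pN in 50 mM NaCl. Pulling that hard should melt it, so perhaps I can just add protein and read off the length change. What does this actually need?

It needs a tether with only one strand. Pulling separates the base pairs but leaves the complement hanging on, and with it there, APOBEC3G produces about ten times the shortening it would on a lone strand. My figure would be off by an order of magnitude.

So I'll anchor one strand by both ends, sit at 50 pN, and let T7 DNA polymerase's exonuclease chew away the other. Then I'll restore the buffer, go to 80 pN, take a baseline and add 50 nM protein. That length change goes in the figure.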